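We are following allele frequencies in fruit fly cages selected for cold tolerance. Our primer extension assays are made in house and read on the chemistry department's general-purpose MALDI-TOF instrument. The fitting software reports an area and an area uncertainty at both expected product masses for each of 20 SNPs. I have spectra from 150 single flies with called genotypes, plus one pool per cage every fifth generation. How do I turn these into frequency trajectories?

Your areas come from fitting a noisy spectrum at two expected masses, whether or not both products exist. An absent allele can therefore collect a little baseline, which pushes homozygotes inward in a raw ratio.

For flies and pools alike, subtract the uncertainty first: x = area_A − uncertainty_A and y = area_B − uncertainty_B. This can remove most of a false peak while hardly changing the balance of two real ones. Discard assays with too little x + y, choosing the cutoff from your failed spectra, and zero any remaining negatives. Calculate p = atan2(y, x) / (π/2) in radians.

At each SNP, find the mean p of AA, AB and BB flies. Assign these frequencies of 0, 0.5 and 1, interpolate each pool linearly, and clamp outside that range. Heterozygote correction alone leaves displaced homozygotes uncorrected and can flatten your trajectories.

Evidence for subtraction is limited to one iPLEX panel, so your instrument may gain little. Plot sqrt(x² + y²) against p both ways, and check a pool of known flies for lost rare alleles.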